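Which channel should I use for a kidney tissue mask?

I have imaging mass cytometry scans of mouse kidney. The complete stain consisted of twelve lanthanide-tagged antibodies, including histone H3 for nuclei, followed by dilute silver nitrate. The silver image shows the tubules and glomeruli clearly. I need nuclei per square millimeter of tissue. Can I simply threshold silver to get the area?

Yes, threshold the silver image and count nuclei in the histone H3 channel. Silver is a concern when it follows an iridium DNA intercalator, because the two can deposit together as flakes that add false signal to both images. Your nuclei are labeled with a lanthanide-tagged antibody, and the sections never received iridium, so that interaction cannot occur.

Choose a threshold between bare slide and tissue, check the mask against your antibody images as usual, and divide the number of nuclei inside it by its area in square millimeters.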